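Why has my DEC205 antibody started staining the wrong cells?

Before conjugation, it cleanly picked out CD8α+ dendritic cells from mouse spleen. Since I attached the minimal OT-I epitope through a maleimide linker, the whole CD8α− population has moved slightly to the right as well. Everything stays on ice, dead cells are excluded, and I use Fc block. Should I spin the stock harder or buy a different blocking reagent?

Test the epitope first. It can bind both dendritic cell subsets in the cold, which looks much like aggregation or Fc binding. Your bright cells would then be binding through antibody plus peptide, and the dim ones largely through peptide. Neither spinning nor Fc block would fix that.

The most informative control is an isotype carrying a similar amount of epitope. Titrate both conjugates and work below saturation, perhaps at 30 nM. Pretreat cells for 15 minutes with 15 µM free, unbiotinylated epitope, with 100 µg/ml unlabelled DEC205 antibody, or with the two together, keeping an untreated sample for reference.

If the epitope is responsible, the loaded isotype will weakly stain both subsets, and free epitope will mostly erase that shift. Your targeted reagent will be only partly inhibited on CD8α+ cells by either competitor alone.

The remedy is to couple a longer peptide or, better, express whole ovalbumin as an antibody fusion. Check afterwards that receptor blockade is complete. Surface MHC class I is a plausible partner for the epitope, but that remains untested.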